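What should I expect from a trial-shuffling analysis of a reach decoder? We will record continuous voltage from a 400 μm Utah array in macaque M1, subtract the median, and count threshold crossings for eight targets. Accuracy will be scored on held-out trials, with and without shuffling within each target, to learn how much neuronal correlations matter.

**Best answer:** Most people would ask about overfitting, but your held-out scoring covers that. Less obviously, shuffling destroys every kind of dependence between inputs, including any that the instrument creates. Inputs tripped by the same stray signal covary whether or not their intended sources do.

Your electrodes may be tripped together by background voltage, so expect the measured correlations to err high. Shuffling could move accuracy either way, depending on how they align with tuning, and you could credit neurons with an electrical effect.

Such coincident crossings can occur 400 μm apart, after median subtraction, with ordinary-looking waveforms. Evidence on their prevalence is thin, so check whether coincidences within ±0.5 ms exceed chance, roughly 2% at 20 spikes/s.

Whiten across channels before you threshold. Run ZCA, mark everything beyond 3σ, recompute the covariance from the input voltage without those events, and apply the revised matrix to the entire input. Detect from a starting threshold of −6σ. Confirm that excess coincidences have mostly disappeared and rates have held up, then run your shuffle on the new counts.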